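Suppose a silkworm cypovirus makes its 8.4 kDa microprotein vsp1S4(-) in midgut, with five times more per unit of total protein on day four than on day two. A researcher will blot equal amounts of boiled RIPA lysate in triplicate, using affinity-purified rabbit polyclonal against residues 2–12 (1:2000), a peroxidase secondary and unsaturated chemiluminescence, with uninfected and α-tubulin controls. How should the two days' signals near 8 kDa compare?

The band near 8 kDa should be roughly five times stronger on day four than on day two, after background subtraction and normalization to α-tubulin. Uninfected midgut should show no corresponding band.

Equal amounts of total protein are loaded, so the day-four lanes contain five times as much microprotein. Boiling for electrophoresis exposes the N-terminal epitope equally in both samples, and unsaturated chemiluminescence gives a signal approximately proportional to the amount on the membrane. Small proteins can be partly lost during transfer, but samples on the same blot should lose a similar fraction, preserving the ratio.

An antibody against a short peptide could also recognize an unrelated protein. To distort this comparison, that protein would have to share enough of the epitope, migrate at almost the same size, and be abundant enough to rival the microprotein signal. A constant contribution of that kind would pull the ratio below five. Affinity purification makes such a coincidence unlikely, and a constitutive host protein would reveal itself in the uninfected lanes. One that appeared only during infection would require a further coincidence that nothing here suggests.

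The triplicates will scatter somewhat because Western blotting is only approximately quantitative, but they should show a clear, roughly fivefold increase from day two to day four.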